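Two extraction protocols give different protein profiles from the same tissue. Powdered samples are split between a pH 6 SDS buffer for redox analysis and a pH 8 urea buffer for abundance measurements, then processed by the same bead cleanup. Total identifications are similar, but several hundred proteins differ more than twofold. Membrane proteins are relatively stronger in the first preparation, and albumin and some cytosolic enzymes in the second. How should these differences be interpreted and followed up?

These differences most likely reflect extraction selectivity. SDS solubilises membrane proteins better than urea, so with equal loading or normalisation, soluble proteins such as albumin take a larger share of the urea signal even if their recovery is identical. Similar identification counts are consistent with this.

I'd follow up with three aliquots of pooled powder per buffer, checking in this order:

1. Measure protein yield per milligram of tissue, re-extract both pellets in hot SDS and run a gel. Substantially more protein in the urea pellet supports incomplete extraction, which detergent and stronger sonication should fix.
2. Requantify without cysteine peptides, since redox labelling changes their masses and recovery. Also compare missed cleavages and urea-related carbamylation. Shifts across all of a protein's peptides suggest recovery, whereas isolated shifts suggest chemistry or digestion. Albumin is rich in disulfides and digests poorly if incompletely reduced.
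3. Check both bead supernatants on a gel for unbound protein, because the same cleanup can behave differently in different buffers. With SP3, poor capture from pH 6 SDS is unlikely, as ethanol aggregates even albumin onto the beads efficiently. If losses are well above 10 to 20%, check ethanol fraction, bead amount, dilution and DNA shearing before changing the pH, which is kept low to limit artificial thiol oxidation.

For the main study, I'd take both abundance and redox measurements from the SDS extract, using non-cysteine peptides or a separate aliquot for abundance. Existing urea data remain useful for comparisons within that protocol, but using them to normalise the redox signals could turn extraction bias into apparent oxidation changes.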